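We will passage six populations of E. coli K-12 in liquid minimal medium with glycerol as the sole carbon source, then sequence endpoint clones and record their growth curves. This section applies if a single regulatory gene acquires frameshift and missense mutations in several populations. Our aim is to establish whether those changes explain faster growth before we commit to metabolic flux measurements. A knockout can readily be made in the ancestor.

Attribution will rest on the evolved sequence changes, because a mutation that looks inactivating need not behave like a knockout. In haploid S288c yeast, an evolved PMR1 start loss improves growth on high-NaCl plates while deletion worsens it. A similar mismatch is possible for our regulator, so a small comparison will precede the flux work.

We will introduce one exact frameshift at the ancestral locus, with any marker matched in the control. This strain, the knockout, the ancestor and the corresponding evolved clone will be grown together in separate cultures, using the selection's glycerol medium and aeration, with glucose as a reference. No other substrate or reporter will replace glycerol, as related assays hide the yeast mismatch.

A reconstruction that matches its evolved clone will be scored as sufficient. A shortfall will prompt examination of that clone's other mutations.

If both the frameshift strain and the knockout match the evolved clone, flux measurements may use the knockout. Otherwise, we will rebuild several alleles, including a missense change, and take forward those that reproduce the gain.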